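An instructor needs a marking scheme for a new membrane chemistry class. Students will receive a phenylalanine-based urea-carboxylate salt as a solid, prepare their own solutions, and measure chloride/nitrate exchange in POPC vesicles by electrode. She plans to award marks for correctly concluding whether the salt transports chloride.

Specify a 5 mM DMSO stock before writing the answer key.

Question 1. Why not let students choose?

This salt gives modest efflux from DMSO but reportedly none of significance from plain water, so careful students could reach opposite conclusions.

Question 2. How should she establish the expected answer?

Outcomes differ across laboratories, so she should compare DMSO, water and 95:5 water/ethanol herself against solvent blanks, raising the dose from 10 mol% until DMSO dosing gives a clear signal.

Question 3. What earns marks?

She should credit stating stock solvent and concentration, and retesting aqueous negatives from DMSO before concluding.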